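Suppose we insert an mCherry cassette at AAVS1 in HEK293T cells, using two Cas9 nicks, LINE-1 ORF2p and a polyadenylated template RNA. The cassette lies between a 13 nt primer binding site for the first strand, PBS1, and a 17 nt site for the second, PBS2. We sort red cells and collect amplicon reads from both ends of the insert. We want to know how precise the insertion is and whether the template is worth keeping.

Begin with how a read arises. The first genomic flap can prime at PBS1, giving the intended junction. Because ORF2p prefers poly(A) and tolerates mismatches, the flap can apparently also prime on the tail, even if it is not T-rich. Synthesis then copies the segment between the tail and PBS1 into the genome.

Let t be the fraction of insertions starting on the tail, and let d be the chance of any other indel. Both routes yield red cells, so sorting leaves

clean PBS1 fraction = (1 − t)(1 − d).

The second flap primes on the new DNA, so its junction lacks this tail term and cannot reveal t. PBS2 may therefore exceed 95% while PBS1 sits near half.

It follows that we must calculate indel-free reads over all quality-passing reads for each end separately, keeping long and short products. We then align faulty alleles to the whole RNA to identify tail-derived insertions, tallying deletions apart.

If those insertions dominate, stronger pairing should favor the intended start. Making both sites about 30 nt can give roughly 80% clean PBS1 reads at similar efficiency, whereas 50 nt can cost efficiency. The mechanism is inferred and the lengths are lightly tested, so we resequence both ends afterward.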